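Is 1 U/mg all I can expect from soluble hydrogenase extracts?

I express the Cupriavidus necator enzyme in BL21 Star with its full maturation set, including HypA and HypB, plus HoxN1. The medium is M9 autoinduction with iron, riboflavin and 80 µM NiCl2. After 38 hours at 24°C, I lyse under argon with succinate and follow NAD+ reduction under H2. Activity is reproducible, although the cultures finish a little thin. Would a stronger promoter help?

Check your nickel before recloning. Good extracts with HoxN1 reach roughly 4–7 U/mg, but with that permease, 25–100 µM can substantially depress both activity and growth. Toxicity is a plausible, unproven explanation. With HypA and HypB present, 1 µM is enough in your medium, even without a transporter.

Set up 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in triplicate and note the final densities. Include 5 µM NADH in the assay to eliminate the lag, then calculate U/mg as (ΔA340/min × assay mL)/(6.22 × path in cm × mg protein). Keep the lowest dose that gives peak activity. If every dose is poor, revisit harvest time and lysis.

Do retain HoxN1. It is worth a two- to threefold gain that extra nickel cannot supply. Retain HypA and HypB too, since higher doses only partly make up for losing them.

Please run the whole range to confirm my guess, because experience differs between labs. The same organism's regulatory hydrogenase, under IPTG induction, can benefit from 100 µM even with a transporter, and that discrepancy remains unexplained.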